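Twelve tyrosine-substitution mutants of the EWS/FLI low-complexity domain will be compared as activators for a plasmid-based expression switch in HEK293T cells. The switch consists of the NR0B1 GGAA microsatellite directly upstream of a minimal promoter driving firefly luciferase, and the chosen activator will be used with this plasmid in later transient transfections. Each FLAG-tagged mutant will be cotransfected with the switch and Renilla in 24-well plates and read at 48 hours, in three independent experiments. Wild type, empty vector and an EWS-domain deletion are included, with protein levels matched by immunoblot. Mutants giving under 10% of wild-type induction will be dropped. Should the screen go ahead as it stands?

The main question is whether a transfected reporter measures the property being selected. At genomic GGAA microsatellites, EWS/FLI uses its tyrosine-rich domain to assemble with other molecules, recruit remodellers and open chromatin, often activating promoters from a distance. A plasmid with the repeats beside a minimal promoter demands less of those functions, so it could pass mutants that fail at endogenous loci. Here, however, the chosen activator will drive that same plasmid in transient transfections. The screen reproduces the intended use, and chromosomal validation would not improve the choice.

Cell background is a related consideration. HEK293T cells are not Ewing sarcoma cells and may supply a different balance of cofactors, but they are the stated host for the switch. They also lack the endogenous fusion, so there is no resident wild-type EWS/FLI to supply activity on behalf of a weak mutant. Native EWSR1 could interact with the variants, but would do so equally in later use.

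Tyrosine substitutions could alter protein abundance, and a domain that self-associates may respond steeply to concentration. Matching levels by immunoblot addresses that adequately, with detection through FLAG avoiding any loss of an epitope in the mutated region. Changes in solubility or nuclear distribution could still lower the signal, but these would be real shortcomings in an activator, and the selection does not require their mechanism to be known.

Finally, normalisation and noise could misplace a candidate near the cutoff. Strong activators can shift Renilla expression somewhat, but that is unlikely to turn a useful mutant into one with a tenth of wild-type induction. Empty vector and the EWS-domain deletion define the floor, the microsatellite normally responds strongly, and three independent experiments are sufficient for such a coarse filter. A borderline mutant lost by chance would hardly have been the preferred activator.

The screen should go ahead as designed. Confidence is high that it will identify which of the twelve mutants are suitable for driving this switch.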